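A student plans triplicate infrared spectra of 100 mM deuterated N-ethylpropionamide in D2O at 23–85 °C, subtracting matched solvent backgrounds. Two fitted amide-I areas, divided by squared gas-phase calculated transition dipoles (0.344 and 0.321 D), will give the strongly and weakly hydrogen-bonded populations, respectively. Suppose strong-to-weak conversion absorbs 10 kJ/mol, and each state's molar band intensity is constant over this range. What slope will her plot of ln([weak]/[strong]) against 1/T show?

I picture one amide molecule sitting in the cell as it warms. Its carbonyl gains and loses hydrogen bonds within picoseconds, so during each wait the populations keep pace with the temperature. Its nitrogen stays deuterated in the vast excess of D2O, and with hundreds of solvent molecules per amide it mostly meets water. Could it hydrolyse while waiting at 85 °C? A substantial fraction would have to react and add absorption under the bands, but a simple secondary amide near neutrality survives hours of such heating essentially intact. Slight evaporation or thermal expansion changes both areas together and cancels in their ratio.

My other concern is that this molecule absorbs light while surrounded by water, so gas-phase transition dipoles could misstate its intensities. The plotted quantity is ln(weak area/strong area) plus ln[(0.344/0.321)²], a correction of about 0.14. If the true intensity ratio differed even twofold, every point would move by the same 0.69. That would spoil the absolute populations and shift the apparent entropy by about 5.8 J/(mol K), but it would not tilt the line. Tilting it requires the intensity ratio to vary with temperature, which the stated constant intensities exclude.

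I therefore expect a straight line with slope −ΔH/R = −10,000/8.314, or about −1,200 K. The weakly bonded state gains on heating, with the weak-to-strong ratio roughly doubling between 23 and 85 °C. She will recover the 10 kJ/mol enthalpy whether or not the calculated dipoles are accurate.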